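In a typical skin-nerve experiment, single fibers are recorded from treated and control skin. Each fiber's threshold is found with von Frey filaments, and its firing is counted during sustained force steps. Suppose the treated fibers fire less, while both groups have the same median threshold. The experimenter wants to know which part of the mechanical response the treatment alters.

A fiber with true threshold T is recorded at the smallest filament force that reaches T. With neighboring filaments F and 2F, every threshold between them therefore reads as 2F. Equal medians can thus conceal nearly a doubling.

Removing this rounding requires continuous force. Apply a feedback-controlled ramp, initially 0 to 100 mN over 10 seconds, with identical tip and rate across groups. Read the force at the first spike:

T ≈ ramp rate × (spike latency − conduction delay).

Call the effect selectively suprathreshold only if the confidence interval for the group difference excludes a meaningful shift.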